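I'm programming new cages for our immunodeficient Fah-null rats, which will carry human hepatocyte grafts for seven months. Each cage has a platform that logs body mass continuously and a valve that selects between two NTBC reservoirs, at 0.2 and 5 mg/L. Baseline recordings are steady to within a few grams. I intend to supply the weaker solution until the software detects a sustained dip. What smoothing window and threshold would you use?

Drive the valve from the clock. More precise weighing cannot fix the fact that body mass is an unreliable indicator of liver injury in these rats. Your weaker reservoir does not make waiting safe, since animals left on it typically die in about three weeks.

Program an 11-day loop with seven days on 0.2 mg/L and four on 5 mg/L. Supply 5 mg/L until the loop starts, one week before transplantation and one week after retrorsine at 30 mg/kg intraperitoneally. Make seven days a hard maximum, and have staff verify every switch. A valve that routinely opened two days late could cost about half the animals.

Use the platform as a welfare alarm. Together with daily observation, it can prompt early rescue or a humane endpoint, but a flat trace must never delay the switch.

Weight-triggered switching at this dose is untested, and the timed regimen itself has limited backing. Before committing grafts, run several loops in a small untransplanted group, and adjust concentration and then duration according to survival, transaminases and fibrosis.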